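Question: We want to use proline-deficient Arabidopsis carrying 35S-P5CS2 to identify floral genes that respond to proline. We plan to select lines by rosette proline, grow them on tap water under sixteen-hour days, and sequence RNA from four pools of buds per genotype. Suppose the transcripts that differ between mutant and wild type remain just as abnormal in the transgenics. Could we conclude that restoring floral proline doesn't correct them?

Best answer: Not from that design. You would be confirming the manipulation in one organ and reading its consequences in another that forms later. Whenever a manipulation wears off between the two, the groups being compared become alike in the very thing that was meant to separate them.

Here the rosettes may be rich in proline while the buds are as poor as the mutant's, because 35S-P5CS expression can collapse around flowering, apparently by silencing. Truly responsive genes would then stay abnormal, and you would cross them off your list. Screening again for lines that remain active could leave you with none.

Keep the lines, and water with 100 mM NaCl twice a week from the start of flowering until the last harvest. This can return floral proline to roughly the unstressed wild-type level, without obviously making the pollen worse. Nobody knows why, and it comes from a single group, so verify it in your material.

Salt changes many transcripts by itself, so grow all three genotypes under both regimes and make salted transgenic against salted untransformed mutant your main contrast. Collect buds that formed during treatment, and split each pool between RNA extraction and a proline assay. If the salted transgenics clearly surpass the salted mutants and come close to unstressed wild type in proline, you can say that an unchanged transcript wasn't corrected by restoring it in the bud as a whole.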